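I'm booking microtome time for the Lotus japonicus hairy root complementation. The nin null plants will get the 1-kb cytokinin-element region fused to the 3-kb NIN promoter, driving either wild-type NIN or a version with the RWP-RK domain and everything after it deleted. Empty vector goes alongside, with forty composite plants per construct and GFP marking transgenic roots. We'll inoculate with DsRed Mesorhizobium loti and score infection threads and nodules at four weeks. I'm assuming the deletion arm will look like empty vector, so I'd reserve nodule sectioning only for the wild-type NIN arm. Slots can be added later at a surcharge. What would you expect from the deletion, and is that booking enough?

Cutting NIN at the RWP-RK domain removes both its DNA-binding region and the downstream PB1 interaction domain. What remains should be unable to recognize the targets that drive infection and cortical division, including the NF-Y genes. The amino-terminal portion might retain some protein interactions, but it has no evident route to those promoters. Interference with normal NIN is not a concern in a null background, and there is no functional endogenous copy for the fragment to assist.

The regulatory sequence does more than supply protein, since it determines where and when the protein appears. The proximal promoter supports the epidermal response, while the cytokinin region supports expression in the inner root for organ formation. Incomplete rescue is possible with any shortened promoter, but that would reduce material in the wild-type arm without creating nodules in the deletion arm. Nor should the added cytokinin elements bypass the mutation, because cytokinin-induced nodule formation itself requires NIN.

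Hairy root transformation alters hormone balance and can produce swellings or stubby lateral roots that resemble primordia. The empty-vector roots undergo the same treatment and will show that background. Composite plants also carry untransformed roots, but GFP identifies the transgenic ones, and the others remain null. Inoculation will still provoke root hair deformation, since nin mutants perceive Nod factor, and bacteria on curled hairs could look like early infection. DsRed lets you distinguish those surface signals from elongated threads in whole roots, without sectioning. Forty plants per construct should be ample to reveal substantial rescue despite variation between transformation events.

I would expect the deletion to resemble empty vector, with excessive root hair curling but essentially no infection threads or nodules. Residual activity is a small risk, and your four-week scoring would reveal it before anything went onto the microtome. Since slots can be added, being wrong costs only a surcharge, whereas reserving them now probably pays for time with nothing to cut. Your booking for the wild-type NIN arm alone is enough.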